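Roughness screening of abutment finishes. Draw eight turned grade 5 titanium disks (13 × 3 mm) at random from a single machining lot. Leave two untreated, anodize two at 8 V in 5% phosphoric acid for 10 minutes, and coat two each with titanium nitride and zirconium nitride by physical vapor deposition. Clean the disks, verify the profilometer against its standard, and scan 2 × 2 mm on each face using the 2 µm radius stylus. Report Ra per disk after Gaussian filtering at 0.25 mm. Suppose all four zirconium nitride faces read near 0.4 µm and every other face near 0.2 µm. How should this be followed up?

My first thought is whether the zirconium nitride disks were simply turned more coarsely. They were drawn at random from one lot, though, and all twelve other faces agree at 0.2 µm. Even if the eight included exactly two disks that were rough on both sides, the chance of both landing in that group is 1 in 28. Machining is an unlikely explanation.

Next I consider what else each step does to the surface. Anodizing at 8 V grows only roughly 15 to 20 nm of oxide, which follows the turning marks, so an unchanged Ra makes sense. Ordinary solvent or detergent cleaning will not etch the alloy or these nitrides, and residue would hardly select the same four faces. The stylus can lightly score bare titanium while riding over hard nitride, but the equally hard titanium nitride matches the bare disks, so that cannot explain a doubling. The tip radius and filter trim fine and long features respectively, but neither should invent an extra 0.2 µm.

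Deposition itself can add texture. Ion cleaning can etch the substrate, and arc sources in particular throw metal droplets that grow into nodules. These would be real roughness, although they depend on the target and settings, and two disks probably coated together represent only one run.

I would take the result at face value: this zirconium nitride process roughly doubled Ra, while the other finishes left it about unchanged. I would inspect the existing height maps and use scanning electron microscopy with elemental analysis to look for nodules, pits or flaking over the turning marks. Then I would measure fresh disks before and after coating in independent runs. If the increase recurs and the target is the customary 0.2 µm or so for abutments, I would ask the coater about droplet filtering or post-polishing.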